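A stiff rod, the notochord, runs along a tadpole's tail. Stains for RNA enter it readily just after amputation, but poorly once the wound has sealed. A gene can therefore seem to switch on and off when only access has changed.

Botanists meet something similar. Leaf hairs detached by vigorous shaking take up a pectin dye in minutes, while gently detached ones need about an hour, probably because they are undamaged. In both cases, a treatment timed on open specimens makes closed ones look empty.

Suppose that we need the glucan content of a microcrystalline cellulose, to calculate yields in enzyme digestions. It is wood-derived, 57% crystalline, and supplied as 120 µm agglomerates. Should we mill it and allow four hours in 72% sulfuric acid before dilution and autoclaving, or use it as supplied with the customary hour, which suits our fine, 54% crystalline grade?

Here too, a timing is being borrowed from more accessible material. The acid is our stain, and the agglomerates are our sealed specimens. Some such grades remain partly undissolved after an hour, probably because acid enters slowly, even when their crystallinity nearly matches an easy grade's. Glucan would read low, and every enzyme yield divided by it would be flattering.

Take the longer route. Ball-mill and dry the powder, wet 5 mg with 50 µL of acid, and swell it for four hours at room temperature. Add 1.45 mL of water and autoclave for an hour at 121 °C. On limited evidence, this releases considerably more glucose from a resistant grade without noticeable loss of xylose or mannose. Compare total recovery with the weighed mass and report the gap, which may still be 6–7%.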